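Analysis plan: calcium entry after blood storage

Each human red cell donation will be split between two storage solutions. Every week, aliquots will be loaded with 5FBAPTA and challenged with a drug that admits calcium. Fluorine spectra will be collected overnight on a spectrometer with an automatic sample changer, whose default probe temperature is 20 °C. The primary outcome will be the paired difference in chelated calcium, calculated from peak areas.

Aliquots will be washed in calcium-free saline, freeze-thawed, and recorded fully relaxed with the probe reset to 37 °C. Calcium entry gives these cells a broad resonance near 7.3 ppm (P) that goes unseen at 20 °C. Integrating only free chelator (F) and the usual complex (B) would discard around a third of a warm lysate's calcium-dependent signal. We adopt P as calcium-bound for practical purposes, without claiming improved accuracy. For both storage solutions and their controls, the outcome will be calculated from total chelator multiplied by (B + P)/(F + B + P).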